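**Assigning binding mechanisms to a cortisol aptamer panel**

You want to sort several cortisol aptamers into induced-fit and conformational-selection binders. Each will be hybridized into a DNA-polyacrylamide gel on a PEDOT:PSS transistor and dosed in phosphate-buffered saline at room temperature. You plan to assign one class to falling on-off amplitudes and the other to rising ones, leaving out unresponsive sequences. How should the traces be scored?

The same aptamer can give a falling signal near 20 °C and a rising one near 35 °C. So far two sequences are known to reverse, and one of them goes silent in between while still binding in solution. Your classes could therefore change with the room.

**Likely cause:** Temperature may redistribute the unbound conformations, so that binding compacts the DNA layer when cool and extends it when warm. Thickness is only inferred electrically, so polarity proves no particular shape change.

**Check:** Dose each aptamer near saturation, well above its solution Kd, at about 21, 25 and 35 °C and at your assay temperature. Record signed changes and confirm that they repeat. Vehicle-only and nonspecific DNA controls should remain flat, and a reversal in them points to an artifact.

**If there is no response:** Perform isothermal titration calorimetry at that temperature. A curve well separated from the dilution control identifies a binder in solution.

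**Action:** Report each polarity with its temperature, retain silent binders, and leave mechanisms unassigned until you have independent kinetic and structural evidence.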